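Can a cell meet your definition and still be the wrong cell? Mouse innate lymphoid cells are often counted as cells that carry a Rorc reporter and lack the T cell receptor. But T cells carry the reporter too, and those showing little receptor swell the count until a CD5 stain exposes them.

In irradiated rat brain, NG2 staining is used to count dividing precursors of myelin-forming cells. Dividing immune cells called microglia can also label, and are separated by staining for Iba1. Each definition admits a population that it was never designed to distinguish.

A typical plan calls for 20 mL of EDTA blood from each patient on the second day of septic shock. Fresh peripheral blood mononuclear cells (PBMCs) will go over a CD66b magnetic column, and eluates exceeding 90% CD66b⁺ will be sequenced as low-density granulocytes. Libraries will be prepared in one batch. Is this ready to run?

One antigen both chooses and certifies these cells, so any other lineage bearing it will pass unnoticed, as the T cells and microglia do. In sepsis, the column can retain CD66b-low CD14⁺CD15⁻ monocytic cells as well as CD66b-high granulocytic cells. Purity then overstates granulocyte content, and monocytic genes are assigned to neutrophils. How often this happens is not established, so the plan needs CD14 as its second identifier before it runs.

1. Stain every input and eluate for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR.
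2. Gate live singlets, including monocytes, and plot CD66b against CD14 with fluorescence-minus-one controls.
3. For granulocyte-specific data, sort CD66b-high CD14⁻ cells, or deplete CD14⁺ cells first and recheck.
4. Otherwise, label each sample "CD66b⁺ cells enriched from PBMCs" and give its granulocytic and monocytic percentages.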